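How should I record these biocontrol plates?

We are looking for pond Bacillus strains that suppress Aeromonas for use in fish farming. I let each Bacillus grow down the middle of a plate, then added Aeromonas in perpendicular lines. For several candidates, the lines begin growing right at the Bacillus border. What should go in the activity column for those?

Most people would enter zero and move on, but that ignores possible inhibition farther down the line. Klebsiella can show this beside Streptomyces on ISP7. Whether your pair does is unknown, so check. Spread Aeromonas evenly with a swab at 0.5 McFarland, including on otherwise identical Bacillus-free plates, which must show uniform growth. Compare whole lines, measure every missing or sparse segment from start to finish, and report those two totals separately. Retest candidates with distant inhibition, and write "inactive under these conditions" only when no segment differs from the control.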